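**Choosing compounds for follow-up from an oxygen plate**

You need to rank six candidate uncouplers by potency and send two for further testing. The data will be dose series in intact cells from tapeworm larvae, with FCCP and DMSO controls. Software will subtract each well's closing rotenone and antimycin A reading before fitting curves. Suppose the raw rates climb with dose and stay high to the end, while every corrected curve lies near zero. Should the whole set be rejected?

The telling detail is that the raw rates stay high after the inhibitors. If respiration was not blocked, the software has subtracted each compound's response from itself, and the ranking is meaningless.

**Possible causes.** Intact larval tapeworm cells can be unaffected by these drugs despite having active mitochondria. This rests on thin evidence from germinal layer cells of one *Echinococcus multilocularis* strain, and its cause is unknown. Inactive stock or underdosing could also produce your traces.

**Check first.** Treat FCCP-stimulated cells with vehicle or with inhibitors at the normal and tenfold doses. Measure for an hour, with cell-free wells and mammalian cells receiving the same stocks.

- If neither cell type is inhibited, renew the stocks and check delivery.
- If the larval cells fall to a clear plateau that an uncoupler cannot raise, rerun at that dose and time and subtract.
- If only the mammalian cells are inhibited, turn subtraction off and proceed as follows.

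**Rebuild the curves.** After 1.5 µM oligomycin, inject candidate, FCCP or matched DMSO into separate wells. Titrate each compound separately, covering 0.05–1.6 µM for FCCP. Calculate (rate after − rate before) / rate before, and compare with DMSO. Use only wells whose earlier rate is well above cell-free background. These ratios do not give absolute mitochondrial respiration. Rank by the concentration needed for a response, since similar peaks can conceal different potencies.

**Confirm the leaders.** Expose cells to candidate or FCCP at 10 µM, or to matched DMSO, for one hour. Include the concentrations that raised oxygen consumption, because depolarization at 10 µM does not establish it lower down. Add 0.1 µM of the potential dye TMRE for 30 minutes, keeping both incubations at 37 °C under nitrogen. Wash three times, image, and divide integrated fluorescence by area for each aggregate.

Advance the two most potent compounds that raise oxygen consumption and reduce fluorescence.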